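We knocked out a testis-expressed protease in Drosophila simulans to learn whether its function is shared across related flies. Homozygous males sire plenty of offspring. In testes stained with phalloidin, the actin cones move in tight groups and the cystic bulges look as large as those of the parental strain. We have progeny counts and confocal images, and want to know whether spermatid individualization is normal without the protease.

Start from what produces each observation. Offspring come from cysts that succeed. If a testis makes N cysts and a fraction f fail, N(1 − f) still supply sperm, which can be plenty even when f is one half. Phalloidin shows the actin machinery, which can travel and raise a bulge without enclosing the spermatids. All your observations could therefore arise with many cysts failing completely. How often mutants behave this way is unknown, so inspect the finished cysts.

1. Membranes must be resolved, so cross-section testes for transmission electron microscopy. Use males aged two to four days and matched parental controls.

2. Young cysts normally share cytoplasm, so score only mature ones. Look for a central position and differentiated mitochondrial derivatives, with the major one electron-dense. Darkening precedes individualization, so check in simulans controls how often these criteria admit unfinished cysts.

3. Success gives each spermatid its own membrane around one axoneme and its derivatives. Score several axonemes in common cytoplasm as failed enclosure.

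4. An enclosed spermatid can still carry large fingers of cytoplasm, so score removal separately. Active effector caspase persisting behind the bulge supports failed clearance, provided the knockout stains at all.

5. Count each cyst once and calculate both defective fractions per male. The chance of seeing no failures in n independent cysts is (1 − f)^n. Setting this to 0.05 gives an upper bound near 3/n, or 10% for 30 cysts. Clustering makes that optimistic, so sample several males.

6. Earlier faults can cause later failure, so check mitochondrial differentiation and axonemal tubulin polyglycylation. If either is abnormal, the defect may be secondary.

Call the knockout normal only if both scores match controls within a margin fixed beforehand. Partial failure in a null means the protease contributes without being absolutely required. Until you have sections, report fertility and apparently normal cone movement, and leave the requirement open.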